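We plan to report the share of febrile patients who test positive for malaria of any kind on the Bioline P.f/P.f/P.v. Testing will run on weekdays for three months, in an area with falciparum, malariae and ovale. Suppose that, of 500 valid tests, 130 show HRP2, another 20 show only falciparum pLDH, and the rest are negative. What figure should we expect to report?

Best answer: Twenty of those results hang on a marker that related organisms may share, and sharing puts cases under the wrong name. Malariae and ovale seem usually to produce that lone pLDH line. Labs report mixed results, so anyone wanting species totals should check by PCR, and until then call it malaria of unresolved species, not even tentatively falciparum.

For that to distort your figure, however, the extra organisms would have to fall outside what you are counting. You are counting all malaria. Whether those twenty have falciparum, malariae or ovale, they belong in the numerator. Add them to the 130 and report 150 of 500, or 30% malaria test positivity.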